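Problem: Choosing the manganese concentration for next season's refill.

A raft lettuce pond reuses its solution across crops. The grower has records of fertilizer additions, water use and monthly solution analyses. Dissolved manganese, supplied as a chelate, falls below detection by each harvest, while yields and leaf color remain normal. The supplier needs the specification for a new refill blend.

Most growers would first raise manganese to match its disappearance. However, depletion only sets a ceiling on uptake. The portion never found in plants varies from nothing to more than half, even when chelated, so neither apply a standard discount nor assume storage in roots.

Instead, dry, weigh and analyze roots, mature leaves and young leaves separately. Sum mass times concentration, then divide by total dry mass. Increase manganese only if tissue shows a need. Refill concentration (mg/L) equals target whole-plant concentration (mg/g) times dry mass per liter transpired, about 3 g/L for greenhouse lettuce at ambient carbon dioxide.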